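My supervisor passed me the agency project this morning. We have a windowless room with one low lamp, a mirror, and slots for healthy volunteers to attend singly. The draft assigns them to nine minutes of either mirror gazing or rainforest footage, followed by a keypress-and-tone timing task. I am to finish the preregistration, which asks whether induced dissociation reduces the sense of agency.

Nature footage is the customary control, but watching it passively in that room could itself raise depersonalization/derealization (DPDR) in average and high dissociators, masking the mirror's effect.

Above all, then, I need mentally occupied controls. Mine will read a factual piece on mosaics for nine minutes under the same lamp. The rainforest becomes an extra arm.

I'll collect trait dissociation days earlier. DPDR and absorption get separate scores on arrival, after induction, and after the timing task, which must be immediate and short because the state can fade quickly. An agency questionnaire goes in too.

I'll register a repeated-measures model of condition × time × trait, comparing reading with both other arms, then footage with mirror. At average and high trait levels, I predict more absorption everywhere, but appreciably more DPDR only with footage and mirror.

Reading isn't well validated yet, so I'll examine its own change at low, average, and high trait scores. Should readers also grow detached, I'll treat a null agency result as inconclusive.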